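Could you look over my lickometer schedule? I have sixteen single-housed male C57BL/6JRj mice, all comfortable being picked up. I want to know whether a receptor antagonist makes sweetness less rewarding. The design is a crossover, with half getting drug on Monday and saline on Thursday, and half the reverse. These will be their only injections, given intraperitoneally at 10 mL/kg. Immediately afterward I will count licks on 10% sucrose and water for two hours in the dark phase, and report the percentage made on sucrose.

Put about two weeks of saline injections ahead of Monday. In bottle tests under your conditions, an unfamiliar injection takes water intake from nearly zero to roughly half a milliliter, with little change in sucrose. Handling does not prevent it. Extra water licks would lower your percentage in the same way, and although counterbalancing spreads that disturbance across treatments, it could still obscure the antagonist's effect.

Start with three or four stable sessions without injections, recording each spout separately. Weigh the bottles too, subtracting empty-cage drip, so you can relate licks to volume. Then inject saline immediately before sessions on consecutive days. A reasonable working criterion is three injected sessions in a row with water back in the uninjected range. Keep going if it stays high, however steady sucrose looks.

Continue saline up to Monday and between the test days, using the last vehicle sessions as baseline. Keep both treatments running on each test day. Compare water and sucrose separately before calculating 100 × sucrose licks / total licks, and do not claim reduced reward from a lower percentage if sucrose drinking is unchanged.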